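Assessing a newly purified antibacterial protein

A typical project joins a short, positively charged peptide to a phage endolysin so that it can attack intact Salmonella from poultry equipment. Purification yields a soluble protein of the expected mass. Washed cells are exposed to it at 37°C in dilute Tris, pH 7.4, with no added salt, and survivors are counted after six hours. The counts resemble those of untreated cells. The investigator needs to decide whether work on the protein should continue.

A single buffer cannot settle this decision. Even without salt, Tris at pH 7.4 can hide several logs of killing that would appear in HEPES at the same pH or in somewhat more alkaline Tris. The evidence is narrow and the mechanism unknown, so no buffer can be assumed best, including one that suits the unfused parent. The first three steps below matter most.

1. Cross buffer identity with pH. Prepare 20 mM Tris and 20 mM HEPES at both pH 7.4 and pH 8.0. With spare protein, include pH 6.0, pH 9.0 and water, remembering that buffering weakens at the extremes. Measure pH at 37°C, because Tris loses about 0.03 units per degree of warming.

2. Distribute washed cells at approximately a million CFU/mL into paired tubes for every condition. One receives enzyme and the other an equal volume of its storage buffer. Introduce as little salt as possible.

3. Incubate at 37°C, withdrawing samples at 0, 1, 3, 6 and 12 hours for neutralization and plating. Turbidity is no substitute, as cells can die without clearing.

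4. Express killing as log10(control CFU/treated CFU) within each pair and time. Substitute the detection limit for empty plates, making the reduction a lower bound. Set aside conditions in which controls die.

5. Titrate from about 2.5 to 40 µM in the best condition compatible with the intended use. An intermediate dose may work best.

6. Require three independent cultures to meet a threshold chosen beforehand, such as one log. Rank competing proteins only across identical conditions.

7. Test the real application's salts, soil, temperature, contact time and strains. Saline, growth medium, cold or a different serovar can abolish killing.

A protein that responds only in some conditions is termed conditionally active. One that never responds can be dropped, with the tested conditions reported. Where the application dictates a formulation, test directly in it, and treat failure as grounds for rejecting that use alone.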